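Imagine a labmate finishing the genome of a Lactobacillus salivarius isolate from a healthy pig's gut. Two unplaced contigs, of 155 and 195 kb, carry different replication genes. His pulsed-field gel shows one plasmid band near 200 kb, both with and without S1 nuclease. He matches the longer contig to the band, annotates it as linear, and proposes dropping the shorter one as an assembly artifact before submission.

Keep both contigs. An apparently linear plasmid can assemble roughly a quarter short, so the smaller contig could represent the untreated band, while the larger could be a circle that joins it from the well after S1.

Probe a blot of both lanes, with the wells retained, for each contig uniquely. If one signal travels from the well to the other's band, count two plasmids. Then cut each once, far from its putative ends. Annotate it as circular if it yields one full-length fragment, or linear if it yields two shorter ones.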